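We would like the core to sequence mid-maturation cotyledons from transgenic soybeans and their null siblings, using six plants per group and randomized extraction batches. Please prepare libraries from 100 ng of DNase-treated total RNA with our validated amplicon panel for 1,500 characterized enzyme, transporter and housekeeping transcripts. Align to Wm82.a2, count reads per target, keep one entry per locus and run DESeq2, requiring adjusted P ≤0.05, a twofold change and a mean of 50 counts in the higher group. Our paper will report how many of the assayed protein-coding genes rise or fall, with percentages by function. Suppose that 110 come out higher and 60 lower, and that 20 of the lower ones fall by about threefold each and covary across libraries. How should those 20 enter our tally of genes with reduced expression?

Twenty genes that all fall threefold in the same six plants will correlate across twelve libraries simply because they share the group difference. Even correlation within groups would be unsurprising for enzymes and transporters under common control. What matters to me for a tally is whether these are twenty distinct transcripts, and whether their decline belongs to the cotyledon.

Soybean has many close duplicates, so one falling transcript could in principle be credited to several loci. Total RNA also contains abundant plastid and mitochondrial transcripts, whose reads can land on organellar fragments in the nuclear assembly and make one change look like many. I would take that seriously in randomly primed libraries. Here, though, the reads come from validated amplicons for characterized targets, which leaves little room for either kind of misassignment. Keeping one entry per locus also prevents isoforms from being counted twice.

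I also wondered about the tissue. A little more seed coat or embryonic axis in the nulls could make a block of genes appear lower in the transgenics. But that carryover would have to track genotype across six plants per group, and nothing you describe suggests that it does. The transgene might instead shift maturation or the proportions of cell types within the cotyledon. That would affect the explanation, while the transcripts would still be less abundant in the tissue you sampled.

The remaining technical causes look unlikely. Randomized extraction makes a batch effect a poor explanation, and DNase treatment limits amplification from genomic DNA. The count threshold excludes the noisiest targets. With 1,330 of 1,500 targets not called as changed, I also expect DESeq2 to have a stable basis for normalization.

I am therefore fairly confident that you should count them as twenty genes, each in its own functional category. They may reflect a single regulatory event, but your tally makes no claim about the number of causes. Report 110 higher and 60 lower, with the assayed genes as the basis for your percentages.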